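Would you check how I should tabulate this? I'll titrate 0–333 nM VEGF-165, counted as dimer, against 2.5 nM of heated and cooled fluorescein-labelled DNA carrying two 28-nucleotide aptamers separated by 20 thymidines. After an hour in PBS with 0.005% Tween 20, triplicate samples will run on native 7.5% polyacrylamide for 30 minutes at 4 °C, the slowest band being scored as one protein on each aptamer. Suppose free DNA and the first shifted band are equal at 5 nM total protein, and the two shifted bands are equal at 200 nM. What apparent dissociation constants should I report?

Let's follow one DNA molecule. We fold on cooling, then spend an hour meeting VEGF, which should be enough to approach equilibrium at these concentrations. Once one aptamer binds, our flexible linker may let the other reach the second subunit of the same dimer. An incoming protein then has to compete with that internal contact. On the gel, cold and confinement help preserve our complexes for 30 minutes, although some dissociation is possible, so the constants remain apparent.

At the first crossover, we need free protein rather than total. Free and singly bound DNA are each about 1.25 nM, with very little doubly bound. Free VEGF is therefore about 5 − 1.25, or 3.75 nM. At the second, the two complexes are each about 1.25 nM and together hold 3.75 nM protein, leaving about 196 nM free.

Could our second protein simply be sticking nonspecifically? VEGF-165 has basic heparin-binding domains, so that is a fair concern. But it would need an affinity of a few hundred nanomolar in physiological salt to dominate, and it would tend to give smears or further shifts. We already carry a second specific site, so a discrete second band is more simply explained by its occupation. A construct with one aptamer scrambled would check this. Nor does the weak second step imply an artefact. Independent identical sites would give a fourfold gap, and our roughly fiftyfold gap is reasonable if the second protein must displace an internal contact or overcome crowding.

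We should tabulate apparent stepwise constants of Kd1 ≈ 3.8 nM and Kd2 ≈ 200 nM, per VEGF dimer and corrected for depletion. They describe binding of the first and second protein to the whole construct, so we should not assign one to each aptamer or apply statistical factors. Kd2 will be less precise because the titration ends at 333 nM.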